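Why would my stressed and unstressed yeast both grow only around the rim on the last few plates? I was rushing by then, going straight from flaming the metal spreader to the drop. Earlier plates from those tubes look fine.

Your spreader was almost certainly too hot. It killed the cells where it first touched the drop in the middle, then cooled on the agar, so the survivors ended up around the rim. That explains why both treatments were affected and why earlier plates from the same tubes were fine.

After flaming, wait 15 to 20 seconds and touch the spreader to bare agar away from the drop. If it hisses or marks the surface, wait longer. Alternating two spreaders lets one cool while you use the other, and sterile glass beads or disposable spreaders avoid the problem altogether.

To confirm it, plate one unstressed dilution with a freshly flamed spreader and a cooled one. If both give rings, you are probably pushing liquid to the edge, so dry the plates longer and spread no more than 100 µl.

Leave the affected plates out of your counts. Use the earlier ones if they cover the dilutions you need, and otherwise repeat those samples, since stored stressed cells may have died or recovered.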